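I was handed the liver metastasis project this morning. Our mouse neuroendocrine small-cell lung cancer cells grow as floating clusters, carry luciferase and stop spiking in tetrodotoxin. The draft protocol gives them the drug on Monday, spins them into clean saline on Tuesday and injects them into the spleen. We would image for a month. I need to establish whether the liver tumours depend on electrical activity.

My worry is Tuesday's spin. After a silent day, these cells may rebound into hyperactivity and grow larger tumours, giving me a backwards answer. That rebound is inferred and its duration unknown, so I cannot simply wait it out.

I need inhibition throughout growth, and systemic tetrodotoxin is too toxic. I will express the chloride channel PSAM4-GlyR, verify that uPSEM817 suppresses spiking, and give 0.3 mg/kg intraperitoneally five days weekly from day three to test outgrowth. I will include vehicle and channel-free controls, and tighten dosing if activity overshoots on withdrawal.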